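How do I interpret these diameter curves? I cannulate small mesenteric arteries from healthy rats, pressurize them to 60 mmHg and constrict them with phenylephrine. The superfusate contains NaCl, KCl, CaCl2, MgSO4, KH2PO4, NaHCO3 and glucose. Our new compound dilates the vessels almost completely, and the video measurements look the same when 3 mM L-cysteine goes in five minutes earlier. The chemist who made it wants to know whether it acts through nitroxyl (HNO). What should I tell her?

In Krebs with no metal chelator, even a known HNO donor can dilate healthy rat mesenteric arteries almost normally in the presence of 3 mM cysteine. Adding EDTA restores the inhibition. Your recipe has no chelator, so tell her that the result is inconclusive, and send the buffer composition with it.

Trace copper probably oxidizes HNO to nitric oxide (NO), a dilator that cysteine does not block, although this explanation is unproven. Measuring diameter instead of force offers no protection against a buffer problem. Repeat the work this way.

1. Put about 26 µM EDTA in all your buffer, including the luminal solution.
2. Record full curves to the compound and to the HNO donor Angeli's salt, each with and without a five-minute pretreatment with 3 mM cysteine. Evidence for EDTA is limited to one donor in one vessel type, so this control checks that you have enough for your rig.
3. Include Angeli's salt in any animal group you add. Cysteine can work in diabetic vessels while failing in healthy ones in identical buffer.
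4. Check for NO with 100 µM hydroxocobalamin, given 15 minutes ahead. It should shift the NO donor DEA/NO roughly four- to eightfold. This does not validate the cysteine test, and ODQ cannot distinguish the two species.
5. Calculate ΔpEC50 as control pEC50 minus scavenger pEC50, and the fold shift as 10^ΔpEC50. Give confidence intervals for ΔpEC50 and the change in maximal dilation. Either a rightward shift or a smaller maximum is inhibition.

If cysteine inhibits neither agent, the assay has failed. If it inhibits Angeli's salt alone, you have evidence against extracellular HNO. Inhibition of both supports HNO without proving it, since cysteine can also inhibit responses to sulfide donors.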